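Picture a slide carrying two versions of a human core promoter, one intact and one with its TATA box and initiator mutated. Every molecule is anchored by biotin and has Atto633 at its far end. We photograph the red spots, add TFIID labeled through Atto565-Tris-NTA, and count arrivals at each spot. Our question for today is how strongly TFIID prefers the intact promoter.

Cut the red dye off before you add TFIID. It can attract the protein's label, creating false binding exactly at DNA positions, where background subtraction misses it. Bleaching leaves remnants that may still stick. So put a unique restriction site about six bases from the labeled primer's 5′ end. Map the spots, digest in the chamber, wash, and score binding only at saved positions that went dark. Evidence for the attraction is only qualitative, so check its size by comparing cut and uncut mutant DNA, with labeled protein and with label alone.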